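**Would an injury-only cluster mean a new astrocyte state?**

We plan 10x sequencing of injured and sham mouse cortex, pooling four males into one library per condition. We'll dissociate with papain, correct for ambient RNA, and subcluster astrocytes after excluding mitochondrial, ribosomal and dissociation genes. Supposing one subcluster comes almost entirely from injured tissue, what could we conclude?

**Best answer**

Most people would ask about dissociation stress, but you already keep those genes from driving the clusters.

What limits you is that each condition is prepared only once. Any quirk of a preparation is stamped on all its cells, and clustering sorts by that stamp as readily as by biology. Here "injured" also means "that library", so ordinary astrocytes could pass for a new state.

In mouse 10x data, Cmss1 and Cdk8 can rise throughout one library despite ambient correction, possibly through misassigned ribosomal RNA reads. Not every dataset shows this, but your list would miss it. Remove both from the variable features before PCA, along with Gm42418 and Malat1, keeping their counts.

To find others, compare the libraries within each major cell type before subsetting. Exclude unrelated genes that shift more than twofold in the same direction everywhere, but keep coherent programs. Then cluster both ways. A subcluster that persists with sensible markers is a candidate injury state, to be confirmed with replicate libraries.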